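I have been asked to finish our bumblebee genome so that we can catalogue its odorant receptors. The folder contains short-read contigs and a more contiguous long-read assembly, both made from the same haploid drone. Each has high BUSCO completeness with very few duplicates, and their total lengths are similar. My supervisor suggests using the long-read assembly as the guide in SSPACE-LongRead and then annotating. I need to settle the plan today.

My first question is what the guide could bring with it. When a guide contains both haplotypes of a diploid, as a Supernova megabubbles export does, scaffolding can place alleles at separate loci. Many or most complete BUSCOs can then come out duplicated even though the starting contigs were clean. With that material I would want one checked pseudo-haplotype from one individual.

But both of these assemblies come from the same haploid drone. He has one chromosome set, so there is no second allele to install, and no other bee contributed DNA. The low duplication in both inputs agrees with that. I have no haplotype to choose and no reason to purge, which could remove real, closely related receptor genes.

I will follow my supervisor's suggestion. I will run SSPACE-LongRead with the long-read guide, check read support across the joins, and do the usual BUSCO and length summary on the output. Then I will mask repeats, annotate, and curate the receptors, treating well-supported tandem copies as paralogs.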